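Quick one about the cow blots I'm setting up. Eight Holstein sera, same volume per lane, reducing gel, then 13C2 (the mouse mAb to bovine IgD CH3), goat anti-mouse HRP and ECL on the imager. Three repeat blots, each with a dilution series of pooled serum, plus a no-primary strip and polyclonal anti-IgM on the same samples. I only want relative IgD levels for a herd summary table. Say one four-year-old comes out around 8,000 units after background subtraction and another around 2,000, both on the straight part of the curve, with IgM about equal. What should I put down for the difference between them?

Your imager counts light from HRP, so the question is whether anything besides the amount of delta chain could put four times as much enzyme on one band. Goat anti-mouse can cross-react with abundant bovine IgG, but that would persist with no IgD present and would show on your no-primary strip. Heavily glycosylated delta chain should also run above the gamma chain.

An inherited CH3 variant could weaken 13C2 binding, and neither the pooled curve nor IgM would reveal it. However, it would have to fall within one short epitope and differ between these two Holsteins. Even a heterozygote with one invisible allele would lose only about half its signal, so a fourfold gap would need something like two poorly recognised copies. Nothing here points to that, whereas severalfold differences in a minor serum immunoglobulin are ordinary. Similar IgM also argues against a gross loading or transfer difference.

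Provided the no-primary strip is clear at that position, put down about fourfold higher serum IgD in the first cow. Read both values off each blot's pooled-serum curve, which handles any nonzero intercept, and give the mean ratio and spread across the three blots. Label the column "relative serum IgD by 13C2 immunoblot".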